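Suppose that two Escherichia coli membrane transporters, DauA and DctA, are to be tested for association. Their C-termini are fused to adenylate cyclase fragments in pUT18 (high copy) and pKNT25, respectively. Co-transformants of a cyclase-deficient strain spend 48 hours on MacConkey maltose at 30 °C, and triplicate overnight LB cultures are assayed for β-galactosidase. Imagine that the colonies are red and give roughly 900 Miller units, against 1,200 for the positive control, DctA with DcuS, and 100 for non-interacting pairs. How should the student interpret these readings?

Red colonies and β-galactosidase activity both report cAMP made when the two cyclase fragments meet in the cytoplasm. If the conclusion later proved wrong despite good controls, the likeliest explanation would be that the fragments met without specific contact between the transporters.

Crowding is one route. DauA is on a high-copy plasmid, and confinement to a membrane raises the chance of encounters. However, crowding would have to lift the signal ninefold over background, to three quarters of the positive control, to explain your result. Abundant membrane fusions can raise the baseline, but unrelated pairs commonly stay low in this system, and the T25 partner is on a low-copy plasmid. I think crowding is an unlikely explanation for the whole signal. The detail to check is whether your non-interacting pairs include expressed inner-membrane proteins, because soluble proteins or empty vectors would not test this. If they do not, add DauA-T18 with an unrelated membrane T25 fusion.

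The other route is a native protein that holds both transporters close together. DcuS is a candidate, since it binds DctA. A bridge would have to be abundant enough to connect a useful fraction of the overexpressed fusions, which is less likely for a scarce sensor kinase. Even then, the proteins would be associated in a complex, so this limits only a claim of direct binding.

The student should read this as a clear positive, supporting association of DauA and DctA in the E. coli membrane under these expression conditions. The signal is about nine times background and approaches that of the known interacting pair. It does not mean that the affinity is 75% of that of DctA for DcuS, because output also depends on expression, geometry and cAMP feedback. Co-purification at native expression levels would be the natural next step towards showing physiological relevance.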